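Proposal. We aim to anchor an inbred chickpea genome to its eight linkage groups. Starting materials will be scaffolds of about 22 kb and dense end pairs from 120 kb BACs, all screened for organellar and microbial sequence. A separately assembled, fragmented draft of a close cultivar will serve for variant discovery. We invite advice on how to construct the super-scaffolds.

Review. Contaminating DNA is a common objection, but the screening answers it.

I would attend to the mismatch between link length and fragment length. Where each link vaults several fragments, true neighbors may never be connected. They settle into different chains, and the same territory gets measured once as sequence and again as gap.

Your inserts are over five scaffolds long. I would expect direct BAC linking to risk oversized chromosomes with adjacent genes separated. The evidence is from rice, where dense ends do not prevent this, so test it here by comparing a BAC-only span with the expected genome size.

For the final assembly, specify an intermediate linking stage before the BACs. Your variant-discovery draft should suffice, provided the genetic map supports collinearity. Join scaffolds that unique anchors place in succession on one draft scaffold, requiring two pieces of evidence. Transfer only order, orientation and estimated gaps, since copied bases would erase the variants you want. If that cultivar proves rearranged, sequence 40 kb fosmid ends instead. Bring in the BAC pairs once those joins are complete, and then anchor to the linkage groups.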